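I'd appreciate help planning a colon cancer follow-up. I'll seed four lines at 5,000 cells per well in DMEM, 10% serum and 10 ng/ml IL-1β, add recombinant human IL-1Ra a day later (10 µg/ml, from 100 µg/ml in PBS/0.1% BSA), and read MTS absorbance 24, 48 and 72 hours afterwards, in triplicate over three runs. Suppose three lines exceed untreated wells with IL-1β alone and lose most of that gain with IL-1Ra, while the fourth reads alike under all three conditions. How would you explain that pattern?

The IL-1Ra wells differ from the IL-1β wells in more than receptor occupancy, since they also receive a large dose of protein. Could that suppress growth by itself? IL-1Ra binds IL-1R1 without signalling, and a hundredfold to thousandfold excess is ordinarily needed because a few occupied receptors suffice for an IL-1 response. The dose is only about 0.6 µM. To mimic blockade, toxicity would have to roughly cancel the gain in each of three lines while sparing precisely the line that ignores IL-1β. That is unlikely.

The addition also makes up a tenth of the well volume, diluting serum to about 9% and adding 0.01% BSA. This does not cancel unless the other wells receive vehicle, which is easily arranged. However, such mild dilution is unlikely to erase a growth response, and the unchanged fourth line argues against a general effect on the assay.

MTS comparisons also assume equal reducing activity per cell, which IL-1β could alter. A modest gain could be partly metabolic, whereas a gap widening over 72 hours favours increased cell number. A cell count would separate these, though either would be a receptor-mediated response.

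The best explanation is that IL-1β acts through IL-1R1 to increase viable cell signal, most likely by proliferation, in three lines, and IL-1Ra blocks it. The residual gain fits the day of stimulation before blockade. The fourth line's growth is insensitive to IL-1 under these conditions, perhaps through low receptor expression or already active downstream signalling, which these data cannot distinguish.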